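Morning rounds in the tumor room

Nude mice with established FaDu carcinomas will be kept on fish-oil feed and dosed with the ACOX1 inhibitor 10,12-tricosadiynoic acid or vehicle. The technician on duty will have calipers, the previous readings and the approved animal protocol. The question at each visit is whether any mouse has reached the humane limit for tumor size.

Discounting a treated tumor as mostly dead would risk keeping a mouse beyond its limit. In this model, the drug does reduce non-necrotic cancer cells in sections without detectably altering size, which matters when judging efficacy. Rounds concern physical bulk, so calipers are the right tool.

1. Measure length and width consistently, so that readings are comparable.
2. Apply the protocol's size formula unadjusted, because a mass burdens the animal whatever it contains.
3. When the limit is reached, carry out the approved humane endpoint promptly, regardless of treatment group.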